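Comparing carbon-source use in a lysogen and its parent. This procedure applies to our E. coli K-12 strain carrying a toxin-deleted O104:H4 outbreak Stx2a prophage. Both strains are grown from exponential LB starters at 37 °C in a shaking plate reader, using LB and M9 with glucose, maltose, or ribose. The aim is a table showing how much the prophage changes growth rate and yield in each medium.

Most people first divide the final ODs and call the shortfall metabolic. However, lysogens of the intact phage can match parental growth in plain LB, then collapse early in stationary phase to around 10-30% of the parent's endpoint, apparently through induction. Our deletion derivative probably does too, but that is untested.

1. Run a 24-hour pilot and measure uninduced phage release. Stx2a phages vary, and 933W lysogens can release none detectable.
2. Tabulate doubling time, peak, endpoint, and 1 − final/peak, since these separate lost biomass from slow growth. If LB carryover creates two growth phases, fit the second.
3. Assay the starter and each medium's final whole culture by qPCR, because induction depends on the medium. With ΔCt = Ct(phage) − Ct(chromosome), the fold increase is 2^(−ΔΔCt), where ΔΔCt is final minus starter ΔCt.
4. Read both results together. A decline with a large increase suggests induction, while defects that do not follow copy number suggest a metabolic cost.
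5. Check survivors by colony PCR, because prophage loss would confound the comparison.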